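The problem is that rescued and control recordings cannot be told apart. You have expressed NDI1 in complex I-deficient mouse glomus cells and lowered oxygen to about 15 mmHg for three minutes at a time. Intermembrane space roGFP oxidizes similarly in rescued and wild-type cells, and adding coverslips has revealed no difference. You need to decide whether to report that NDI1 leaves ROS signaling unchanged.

Move the probe to the matrix before reporting that conclusion. NDI1 faces this compartment and can convert its usual hypoxic fall in ROS into a rise. The likely cause is electron leak as reduced ubiquinone builds up and stalls the enzyme. Some peroxide may then reach the intermembrane space, where your present probe cannot distinguish it from the native signal.

Eliminate any coexpressed GFP, which would distort the ratio. Record continuously and compute background-subtracted F400/F484. For each cell, subtract the baseline ratio from the ratio just before oxygen returns. Check that the trace recovers and then responds to 0.1 mM hydrogen peroxide.

Run wild-type and deficient cells with and without the transgene. If wild-type cells carrying NDI1 also show matrix oxidation, do not dismiss it as a failed control, because NDI1 appears to override native complex I.

If only NDI1-expressing cells show a reversible increase, report rescue with altered ROS compartmentalization. This pattern rests on little evidence so far, so your own controls matter. It does not establish that ROS causes the rescue, since NADH signaling returns too.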